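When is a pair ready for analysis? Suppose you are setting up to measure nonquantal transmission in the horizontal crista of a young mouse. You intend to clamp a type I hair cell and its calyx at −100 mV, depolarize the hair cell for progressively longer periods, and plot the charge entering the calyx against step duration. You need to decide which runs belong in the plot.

Accept or reject each run by looking at the hair cell's raw current first. A convincing calyx trace is insufficient, because in some mouse crista pairs it persists after the presynaptic seal has gone, still following the size and timing of the command.

1. Disable leak subtraction and whole-cell cancellation on the hair cell channel.
2. Step 10 mV either side of −100 mV. Look for membrane capacity transients and a seal better than 100 MΩ.
3. Run from −130 to 0 mV in 10 mV increments and look for nonlinear voltage-gated currents. Waive this requirement if the cell contains 4-AP, with or without TEA.
4. Do this on both sides of every run, whatever the internal solution. Removing K+ is no guarantee of safety.

A completely failed electrode reads about 10 MΩ, draws around −10 nA at −100 mV, lacks transients and gives a straight current–voltage line through the origin. Symmetric calyx jumps at onset and offset are another warning, as intact responses build gradually and drop abruptly.

If either check fails, leave that run off your charge plot.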